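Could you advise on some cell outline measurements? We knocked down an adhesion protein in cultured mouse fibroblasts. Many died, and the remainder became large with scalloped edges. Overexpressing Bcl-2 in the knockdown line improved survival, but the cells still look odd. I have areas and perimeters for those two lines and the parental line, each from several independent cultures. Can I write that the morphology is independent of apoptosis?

The natural first move is to compare the protected knockdown with parental cells, but that assumes Bcl-2 leaves morphology alone. In fly intestinal stem cells, the apoptosis inhibitor DIAP1 can itself cause enlargement, and larger cells are more convoluted. Whether this carries over to your system needs checking.

Add a Bcl-2-only line, and attribute only enlargement beyond its level to an apoptosis-independent effect. Then plot 4π × area/perimeter² against area. If the lines differ in size and shape follows size, compare similarly sized cells, treating independent cultures as replicates.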